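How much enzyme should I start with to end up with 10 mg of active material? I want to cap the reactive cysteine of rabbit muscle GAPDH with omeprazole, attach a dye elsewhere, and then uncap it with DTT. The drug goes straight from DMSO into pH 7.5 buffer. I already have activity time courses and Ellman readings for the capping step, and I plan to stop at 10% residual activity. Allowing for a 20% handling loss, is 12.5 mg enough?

Your omeprazole never encounters acid, so the cap may be permanent. Acid-activated drug forms the familiar cleavable disulfide. Unacidified drug can form an adduct that survives DTT, probably a thioether at benzimidazole carbon 2. The evidence is narrow, so measure recovery on GAPDH before scaling up.

Cap a small batch and give half of it 5 mM DTT for 15 minutes. Centrifuge and desalt both halves, remeasure protein, and determine specific activity and Ellman thiols in SDS. Carry drug-free enzyme through the same steps. Successful uncapping raises both readings. Activity that merely stops falling shows only that DTT has quenched the leftover drug.

Then calculate starting mass = 10 mg/(0.8 × f), where f is specific activity after DTT as a fraction of the control. Your estimate assumes f = 1. If nothing reverses, f is about 0.1 and you would need 125 mg, with the product mostly inactive. In that case, switch to a cap that forms a disulfide directly, such as methyl methanethiosulfonate, and repeat the pilot.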